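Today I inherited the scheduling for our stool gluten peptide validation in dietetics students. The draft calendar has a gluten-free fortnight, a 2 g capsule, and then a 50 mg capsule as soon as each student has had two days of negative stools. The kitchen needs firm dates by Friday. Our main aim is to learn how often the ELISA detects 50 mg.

Give the 50 mg first, after the fortnight and negative baseline stools, and the 2 g about four days later. I am reversing the order because peptides from 2 g can resurface after several negative days, a week or more after dosing, at levels typical of a fresh 50 mg. Under the draft calendar, I could not tell which capsule produced a positive. If the order has to stay, I will require both negative stools and a gap well over a week. Two weeks seems prudent, although that interval is untested.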